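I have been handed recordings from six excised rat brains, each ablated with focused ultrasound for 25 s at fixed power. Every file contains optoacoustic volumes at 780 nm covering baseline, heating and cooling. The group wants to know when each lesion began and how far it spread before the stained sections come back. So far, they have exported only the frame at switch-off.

That frame could mislead me. Coagulation increases scattering, probably cutting off light to the core, which may finish with less gain than its surroundings. I need whole traces. I will average fractional change from baseline in ellipsoidal shells around the focus and take the innermost downturn as probable onset. Then I will fit A(1 − exp(−t/τ)) to heating frames only. Shells that clear the noise, show an interrupted rise and give R² < 0.95 count as lesioned. Findings differ between labs, so I must check the pattern and cutoff against those sections.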